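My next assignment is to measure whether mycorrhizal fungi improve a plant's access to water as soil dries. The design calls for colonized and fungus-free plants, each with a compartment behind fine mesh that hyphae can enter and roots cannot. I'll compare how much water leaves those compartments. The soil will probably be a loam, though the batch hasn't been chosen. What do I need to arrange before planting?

I need to know whether my controls represent undivided soil. In drying loam, 20-µm mesh impedes flow even with soil packed on either side, so extra fungal depletion could just be making up for the divider. Quartz sand at about 11–12% water content passes water freely. For clay, organic-rich soil, intact soil or other meshes, the answer is still open, so I'll test whatever we choose.

I'll need replicate fungus-free cores, with and without mesh at mid-height, and tensiometers 1.25 cm above and below that level. I'll dry them at similar evaporation rates through the planned range. A bigger potential difference with mesh means a barrier. In loam the sensors stop working near −80 to −150 kPa, and beyond that I'm extrapolating.

The lower readings, converted through the retention curve, will give me expected compartment moisture with and without mesh at each treatment's pot moisture. My controls ought to match the first.

If the two sets of cores agree, I'll leave the data uncorrected over that range. If they don't, I'll present both treatments against both baselines.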